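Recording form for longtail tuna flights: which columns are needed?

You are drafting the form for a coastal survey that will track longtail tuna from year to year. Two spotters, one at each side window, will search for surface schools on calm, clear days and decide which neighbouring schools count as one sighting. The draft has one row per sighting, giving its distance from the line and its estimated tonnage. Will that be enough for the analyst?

Add a row for every school, with its position, tonnage and sighting number. In aerial tuna surveys, sightings can become fewer and larger with distance while summed schools and tonnage stay level. A detection function fitted to those sightings risks correcting for fish already counted, so the analyst should first plot both sums in equal-width distance bands, bootstrapping transects for intervals. Level sums, whatever keeps them level, justify first trying an uncorrected strip transect over that range as a relative index. Falling sums call for a narrower strip or a detection model. Print the form with school rows.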